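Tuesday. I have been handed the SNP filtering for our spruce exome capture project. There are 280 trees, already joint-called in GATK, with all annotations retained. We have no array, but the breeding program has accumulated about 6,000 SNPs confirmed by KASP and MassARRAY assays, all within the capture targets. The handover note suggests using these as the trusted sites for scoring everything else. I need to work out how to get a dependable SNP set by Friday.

I should hard-filter the assay markers on our capture annotations before letting them train variant quality score recalibration (VQSR). Those assays establish that each polymorphism exists. They cannot tell me whether our baits also pulled down a paralog, or whether one allele appears mostly on one strand.

If I keep such sites, the model learns that artifacts look trustworthy. Worse, a 99.9% tranche can give up only about six of 6,000 truth sites, so the cutoff must sink to accommodate the other bad ones. Adding good training sites would leave that obligation in place.

So I will extract the marker records from our raw calls and drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking those limits against our distributions. The survivors become both training and truth, with prior 13 for 95% confidence. The input callset stays raw. I will omit DP because capture depth varies so much.

Support for this recipe is limited, so I will count the survivors and compare population structure against a benchmark from our deepest samples.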